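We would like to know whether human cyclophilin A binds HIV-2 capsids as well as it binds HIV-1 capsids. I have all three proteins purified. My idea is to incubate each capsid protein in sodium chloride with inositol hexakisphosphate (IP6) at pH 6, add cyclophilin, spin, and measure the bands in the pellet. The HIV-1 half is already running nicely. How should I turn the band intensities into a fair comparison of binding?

First make sure there are HIV-2 particles to bind. That protein generally stays unassembled in NaCl, even at 3 M with IP6, so an empty pellet could be mistaken for weak binding. Switching to 1 M glutamate starts assembly within minutes.

Incubate each capsid protein at 200 µM in 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES, pH 7.0, for an hour at 37 °C. This gives HIV-2 cones and tubes, while your acidic HIV-1 cone condition would favor spheres. Inspect both preparations by negative staining, because glutamate alters HIV-1 shapes too. Not every lab sees the same salt dependence, so check yours with a parallel NaCl sample.

Add cyclophilin while holding the buffer composition constant. Spin for ten minutes at 16,000 × g at room temperature, and wash with complete assembly buffer. Run total, supernatant and pellet fractions. Subtract the cyclophilin that pellets without capsid, then divide by the pelleted capsid signal. Report that ratio as binding in this buffer, since high salt can affect the interaction.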